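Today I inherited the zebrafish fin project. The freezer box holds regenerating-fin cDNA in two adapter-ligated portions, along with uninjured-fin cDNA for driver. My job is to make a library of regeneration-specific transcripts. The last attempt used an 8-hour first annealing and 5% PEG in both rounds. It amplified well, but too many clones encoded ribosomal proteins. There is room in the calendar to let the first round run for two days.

More time should help with those abundant clones, since their single-stranded concentration falls to about 1/(kt), with k the reassociation constant and t the time. But what would I have left for round two? I need leftover strands to pair across the two portions, or nothing carries both adapters. After two days that reaction will barely move, and I could get an empty lane. Fresh driver would not fix it, because driver has no adapters.

So I will only go long if I also crowd the second round with PEG. I will denature each 5 µl mix (10 ng tester, 600 ng driver, 5% PEG) under oil and give it 45 hours at 68 °C. Then I will pool without remelting and bring PEG to 15%. If I recover 9 µl, my 45% stock requires 9 × 10/30 = 3 µl. Another 24 hours, dilution, fill-in and nested PCR follow.

I cannot assume these times transfer to fish. I will run 8 and 45 hours at both PEG levels, check for product, then measure a tester-only spike against shared transcripts.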